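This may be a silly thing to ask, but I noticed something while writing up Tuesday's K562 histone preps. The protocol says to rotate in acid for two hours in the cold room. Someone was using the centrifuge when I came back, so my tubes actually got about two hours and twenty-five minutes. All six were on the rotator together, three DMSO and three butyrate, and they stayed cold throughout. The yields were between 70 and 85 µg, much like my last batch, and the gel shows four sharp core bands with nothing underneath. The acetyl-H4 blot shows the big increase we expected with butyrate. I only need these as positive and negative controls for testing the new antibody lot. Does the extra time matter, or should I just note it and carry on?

Just note it and carry on. An extra 25 minutes in cold acid won't have harmed these preps. The two hours is a convenient extraction time, and standard protocols allow anything from about 30 minutes to overnight. Lysine acetylation is stable under those conditions.

Your results agree, with normal yields, sharp core bands and the expected butyrate response. All six tubes also had the same extraction, so they're well matched as positive and negative controls. For the write-up, "Acid extraction 2 h 25 min in the cold room, all six tubes together (centrifuge in use)" is plenty.

When you test the new lot, run it beside the old one if you have any left, with the same loading, dilution and exposure. Expect some signal in the DMSO lanes, since K562 cells have basal H4 acetylation. Freeze the remaining histones in small aliquots at −80 °C and you'll have controls ready for the next lot too.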